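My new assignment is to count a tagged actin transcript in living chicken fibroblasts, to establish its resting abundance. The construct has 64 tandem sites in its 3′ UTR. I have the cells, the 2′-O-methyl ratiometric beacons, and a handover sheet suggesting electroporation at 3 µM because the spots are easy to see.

Resting abundance is exactly what that much probe might disturb, since these beacons can drive target mRNA and protein upward. I have no evidence for chicken cells or this array, so I will test directly. I will find where detection of FISH spots stops improving across 0.05-5 µM, perhaps near 0.4-0.8 µM. Because FISH also counts any surplus RNA, I will separately compare loaded and mock-electroporated cells by quantitative RT-PCR and flow cytometry for the tagged protein, at readout and at 24 hours. My working dose will be the lowest on the plateau with expression unchanged.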